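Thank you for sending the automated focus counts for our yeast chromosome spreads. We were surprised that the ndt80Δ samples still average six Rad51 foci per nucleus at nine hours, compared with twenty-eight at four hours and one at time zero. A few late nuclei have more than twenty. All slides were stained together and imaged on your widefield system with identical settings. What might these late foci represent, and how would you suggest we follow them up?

Most of these foci probably mark recent Spo11 breaks undergoing repair. Cells lacking Ndt80 remain in pachytene, where synapsis reduces break formation without completely stopping it, so a fall from twenty-eight foci to six is reasonable and does not by itself suggest a repair defect. The low count at time zero, with shared staining and imaging, argues against general background.

The nuclei with more than twenty may be a separate group that entered meiosis late or failed to complete synapsis. Some foci could also be older, unrepaired breaks or Rad51 bound to undamaged DNA, which counts alone cannot distinguish.

We would start with the existing data. Plot the counts per nucleus and compare the median with the mean, to see how much those few nuclei contribute. Then inspect the detection overlays for the high scorers and about twenty typical nuclei, looking for merged spreads, bright aggregates split into several spots, or faint spots near the threshold.

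The most useful next experiment is to costain for Zip1 at four, seven, nine and eleven hours, scoring about 100 nuclei per time point in two or three independent cultures. High counts in nuclei with dotty or partial Zip1 would indicate lagging cells, while a few foci in fully synapsed nuclei would fit continuing breakage. Many foci despite full synapsis would make a repair problem worth pursuing. Include a spo11-Y135F ndt80Δ strain at nine hours, since this reveals break-independent foci accumulating during arrest, which time zero cannot. If you have spare slides, the costain could be done on those first.

If you need to establish whether the breaks are new or old, deplete Spo11 or a partner such as Rec114 at about seven hours, using a validated degron or anchor-away allele. Foci from new breaks should decline within an hour or two relative to untreated cells, whereas persistent ones will remain. If you simply need a pachytene reference, reporting counts from fully synapsed nuclei should be enough.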